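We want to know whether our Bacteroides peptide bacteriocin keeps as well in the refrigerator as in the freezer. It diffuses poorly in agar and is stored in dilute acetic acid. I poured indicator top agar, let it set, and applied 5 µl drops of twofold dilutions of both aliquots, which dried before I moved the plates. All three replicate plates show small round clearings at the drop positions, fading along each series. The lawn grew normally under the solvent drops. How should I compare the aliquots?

Find the last dilution that clears the lawn in each series, crediting every clearing to the drop placed there. Position becomes unreliable when molten agar is poured over a poorly diffusing peptide, because the flow can apparently spread it into streaks and remote patches. Your top agar was solid before any peptide arrived, so the ordinary endpoint reading applies.

1. Use one definition of the endpoint throughout, such as the greatest dilution giving a completely clear spot. Note hazy spots separately, and read all plates under the same lighting, preferably with the storage labels covered.
2. Record the solvent result. Even mild acid can inhibit growth, but your control left the lawn intact. Provided it matched the highest acid concentration in your samples, the solvent does not explain the clearing.
3. Convert each endpoint to a titer. Activity in arbitrary units per milliliter equals the dilution factor multiplied by 1,000 and divided by the drop volume in microliters. For your 5 µl drops, multiply the dilution factor by 200.
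4. For each plate, divide the refrigerated titer by the frozen titer. If the aliquots began at the same concentration, this is the relative activity retained in the refrigerator. Each dilution step lost corresponds to about half the activity.
5. Report all three ratios and their geometric mean, which is the cube root of their product.
6. Interpret the result at the resolution of the series. A single step can reflect ordinary reading variation, whereas a consistent shift of two or more steps is good evidence of a difference. If a smaller loss would matter, use finer, independently prepared dilutions around the endpoint.

The small size of the spots is expected for a peptide that diffuses poorly, and it does not affect this calculation. You can make the comparison from the plates you already have.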